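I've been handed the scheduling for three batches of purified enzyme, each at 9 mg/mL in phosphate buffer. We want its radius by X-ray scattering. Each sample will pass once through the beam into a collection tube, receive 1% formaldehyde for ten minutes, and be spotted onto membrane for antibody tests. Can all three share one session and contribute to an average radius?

A size measurement and a fixative in one protocol make me pause, because preserving something can alter its form. Certain fly neurons lose their finest protrusions on fixation, probably through poor stabilisation. With purified protein, 1% formaldehyde can cause aggregation within ten minutes and inflate the radius.

For that to happen, though, the chemistry must precede the measurement. Ours starts in the collection tube, when the curve has already been recorded, and nothing returns to the beam. The radius belongs to untreated enzyme.

I'll book one session and leave the protocol alone. I'll bracket each batch with its matched buffer, fit the three radii separately, and report their mean and spread, counting each batch as one replicate.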